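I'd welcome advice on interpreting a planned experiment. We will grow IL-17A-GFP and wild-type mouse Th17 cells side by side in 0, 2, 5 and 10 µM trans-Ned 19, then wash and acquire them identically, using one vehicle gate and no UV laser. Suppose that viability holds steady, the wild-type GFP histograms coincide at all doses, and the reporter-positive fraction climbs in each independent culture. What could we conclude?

A signal that grows as you add a fluorescent compound always makes me pause, because background that differs between groups can pose as a difference in the target. In NMR of fecal extracts, for instance, a variable hump beneath the peaks, probably from large molecules, is counted as extra metabolite. Trans-Ned 19 can contribute GFP-channel light despite the UV laser being off, and when it does, each dose needs its own gate from equally treated negative cells.

But that would move your wild-type histograms, and in your scenario they stay put across the whole range. Separate gates would all land in the same place. Use the common gate, and conclude that treatment raises the frequency of IL-17A reporter-positive cells under these conditions.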